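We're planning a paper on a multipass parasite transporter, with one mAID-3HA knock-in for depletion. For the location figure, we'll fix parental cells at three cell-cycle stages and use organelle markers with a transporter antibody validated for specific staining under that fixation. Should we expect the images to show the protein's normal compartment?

Best answer: One tagged line plus a location claim made me pause, since a label can change the distribution it is supposed to report. Yeast proteins fused to the blue tag mTagBFP2 sometimes acquire an unexplained false ring at the cell surface. Similarly, mAID-3HA can leave most of a transporter in the wrong organelle while cells thrive, so people without an antibody should locate it in a separate small-epitope knock-in.

But that requires the tag to be on the molecule being imaged. You're staining parental cells, whose transporter has nothing attached. Expect its native distribution, which may vary with stage. Assign the compartment from those images, and use your single knock-in for depletion as planned.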